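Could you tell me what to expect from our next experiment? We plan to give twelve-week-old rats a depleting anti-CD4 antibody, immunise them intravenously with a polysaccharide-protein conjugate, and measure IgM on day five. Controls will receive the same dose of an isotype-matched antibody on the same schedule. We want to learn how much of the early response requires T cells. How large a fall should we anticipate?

Most people would first ask about nonspecific effects of injecting antibody, but your matched controls cover those.

I would look instead at the step from "cells bearing this marker" to "this lineage". Markers are often shared with populations that the original validation never included, and the effects of hitting those get credited to the intended target. In worms, a promoter used for neuron-only gene silencing can turn on in the ageing intestine, so an apparently neuronal lifespan effect may come from the gut.

Your second population is marginal zone B cells, which supply much of the early IgM against blood-borne antigens. I can't give you a size for the fall, but it could exceed what T-cell loss alone would cause, exaggerating T-cell dependence.

Most marginal zone B cells in rats display CD4, nearly half at about T-cell levels, whereas those in mice do not. Expect treatment to put them at risk while sparing follicular B cells. That loss is predicted from staining, so measure it. In extra treated and control animals, count CD45RA-positive, HIS57-bright cells per spleen on the day of immunisation, alongside follicular cells and CD3-positive T cells. If marginal zone numbers drop, don't attribute the reduced IgM to T cells alone.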